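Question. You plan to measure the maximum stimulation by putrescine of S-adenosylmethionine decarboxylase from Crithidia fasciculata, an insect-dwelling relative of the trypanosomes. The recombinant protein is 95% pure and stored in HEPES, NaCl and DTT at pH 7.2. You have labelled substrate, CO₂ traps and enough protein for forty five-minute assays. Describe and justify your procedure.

Model answer. A maximum is being sought with a brief measurement, in a system whose speed of response is unknown. Whenever a response takes longer than the observation, its eventual size is underestimated. Splice-altering morpholinos, for example, can seem ineffective after two days in lab-grown retina, yet act increasingly over weeks, possibly in part because they enter slowly.

The stored protein has no putrescine with it. If it first meets the activator when the reaction starts, five minutes may capture only the start of the rise, and a strongly regulated enzyme could be described as barely regulated.

The Trypanosoma brucei enzyme appears to activate slowly even in millimolar putrescine. It reportedly reaches full activity after two hours at 37°C, with its basal rate unchanged. A similar lag in Crithidia is only a suspicion, so I would preincubate with and without 4 mM putrescine for 0, 30, 60, 120 and 180 minutes, then start with substrate. I would adopt the time at which the stimulated rate levels off, shortening it if the basal rate decays and omitting it if activation is immediate.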